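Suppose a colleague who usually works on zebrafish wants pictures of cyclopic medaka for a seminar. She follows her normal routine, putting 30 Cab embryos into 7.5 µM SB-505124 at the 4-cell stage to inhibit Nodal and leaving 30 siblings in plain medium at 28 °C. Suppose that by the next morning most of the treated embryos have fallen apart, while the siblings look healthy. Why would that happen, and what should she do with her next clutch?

Her routine is right for zebrafish, but medaka can disintegrate when a Nodal inhibitor reaches them before the blastula stage. The evidence for this is slim and confined to Cab, and the reason is unknown. Very young embryos might be unusually sensitive, or there might be too much drug or solvent. Her plain-medium siblings argue against a bad clutch, but they cannot separate those explanations. She should not conclude that medaka need early Nodal signaling to stay intact.

If she ever needs early inhibition, she can give siblings drug or matched solvent from either the 4-cell stage or stage 11, and score survival and defects at 45 hours after fertilization. Deaths in the controls would call for fixing solvent or handling. Deaths confined to the early drug group would call for a later start or a trial of lower doses.

Seminar pictures do not require that test, because treatment from blastula frequently gives cyclopia. She should raise the next clutch to stage 11, add 7.5 µM SB-505124 alongside a solvent control, and photograph at late segmentation.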